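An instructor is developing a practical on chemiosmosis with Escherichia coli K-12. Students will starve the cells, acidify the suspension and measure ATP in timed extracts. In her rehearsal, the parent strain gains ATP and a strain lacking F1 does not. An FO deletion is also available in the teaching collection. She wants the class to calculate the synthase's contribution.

Run both deletions beside the parent, and give each starved suspension parallel acid, mock and 5 mM glucose treatments.

**1. Why is the rehearsal insufficient?**

A starved F1 deletion may have lost substrate-level ATP production too. Its silence could therefore reflect general metabolic failure. Glucose tests this possibility because glycolysis supplies ATP without the synthase.

**2. Suppose only the FO deletion matches the parent on glucose, and it gains some ATP after acid. What should students calculate?**

They should set the F1 trace aside as inconclusive. For each remaining strain, they take the acid-induced change in ATP per biomass and subtract the mock change. The parent's value minus the FO deletion's value provisionally estimates ATP requiring intact synthase. The mutant's own gain is reported as unexplained. Using the F1 trace would have assigned that gain to the synthase.

**3. Can the instructor assume that outcome?**

No. Evidence for this pattern is limited and may not transfer between species or starvation conditions. Her own glucose tubes must decide. If both mutants respond poorly, the class cannot quantify the contribution.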